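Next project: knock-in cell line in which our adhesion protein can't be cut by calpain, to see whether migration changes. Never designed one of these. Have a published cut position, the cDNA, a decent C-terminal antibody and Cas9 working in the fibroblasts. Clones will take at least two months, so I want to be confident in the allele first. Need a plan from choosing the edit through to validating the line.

I'd make a small in-frame deletion across the site, since calpain often tolerates point substitutions, and test it as cDNA first.

- Design two or three deletions of roughly 4 to 10 residues, avoiding binding motifs and splice junctions.
- Digest each alongside wild type with calpain-1 and calpain-2 plus 2 mM calcium, including EGTA controls. Blot for new fragments too.
- Choose the smallest resistant deletion that preserves expression, adhesion localization and partner binding.
- Cut within 10 bp of the edit, using an oligo donor with 40 to 60 base arms that destroys the guide target.
- Screen about 100 clones by PCR, then sequence and check copy number to exclude hidden allele loss.

Confirm normal protein levels and resistance after ionomycin, then compare migration in three homozygous and three unedited sibling clones.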